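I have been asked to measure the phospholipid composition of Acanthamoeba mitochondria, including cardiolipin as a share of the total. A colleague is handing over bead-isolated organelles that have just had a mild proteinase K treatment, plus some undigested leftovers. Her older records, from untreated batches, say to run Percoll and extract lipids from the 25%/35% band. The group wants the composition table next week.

My table depends on which band I extract. I would have guessed that digestion leaves it in place, or lifts it by removing beads, but beads don't decide the interface. Digested mitochondria can sink intact to 35%/50%, probably by shedding buoyant foreign membranes. At her old position I might mainly measure those membranes and underestimate cardiolipin.

I'll pour isotonic 25/35/50% gradients for both samples and expect my material at the lower boundary. That expectation comes from a single strain, so I'll keep both interfaces and check markers and integrity before extracting.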